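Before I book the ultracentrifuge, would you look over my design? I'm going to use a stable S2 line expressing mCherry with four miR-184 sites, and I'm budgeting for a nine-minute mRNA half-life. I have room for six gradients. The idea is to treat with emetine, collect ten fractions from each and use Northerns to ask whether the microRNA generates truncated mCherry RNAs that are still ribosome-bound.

The change that matters most is a short dose of actinomycin D ahead of the emetine. With transcription running, truncated RNAs from this sort of reporter are easy to miss at an ordinary exposure. After a brief block, they show up strongly. That rests on one reporter, so your construct may need different timing.

Use two gradients for the targeted line and a mutant-site line. Give each 5 µg/mL actinomycin D at time zero, add 100 µg/mL emetine at ten minutes and harvest at twenty. Load generously, since intact mCherry RNA will have dwindled. Probe each end of the coding region in turn. You are looking for shorter species seen only by the 3′ probe and much reduced in the mutant.

Spend three more on the targeted line: vehicle with the emetine incubation, then vehicle and actinomycin D each with emetine only at quick, cold lysis. Check that polysomes hold up. How much signal builds during emetine isn't settled, and dependence on it could mean either formation or protection. Make the two-drug pair your main experiment.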